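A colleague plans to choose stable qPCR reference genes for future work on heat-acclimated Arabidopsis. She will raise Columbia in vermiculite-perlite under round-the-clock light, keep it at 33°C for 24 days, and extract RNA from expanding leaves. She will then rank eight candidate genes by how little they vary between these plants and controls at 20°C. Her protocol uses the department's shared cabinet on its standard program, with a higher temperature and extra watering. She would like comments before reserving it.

Potted Columbia needs around 80% relative humidity or higher to sustain weeks of growth above about 32°C, a requirement known from experience and not from rigorous testing. The protocol leaves humidity unspecified. If growth stops, she will be choosing reference genes in arrested tissue, and they may not suit acclimated, growing leaves. Nor would that arrest show that 33°C exceeds the plants' tolerance.

Humid air should be her default. Because it would tie up a shared cabinet, a small check is justified first. She should keep a few seedlings at 33°C for all 24 days under each of three treatments: usual air and watering, usual air with sub-irrigation, and at least 80% humidity with usual watering. She should record plant-level temperatures and count new leaves.

If all grow alike, her protocol can stand. If sub-irrigation restores growth, better watering is enough, and if nothing grows, she needs a lower temperature. If only the humid plants grow, she should reserve the cabinet at 80% or more, with the controls near 57% to match the air's drying power.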